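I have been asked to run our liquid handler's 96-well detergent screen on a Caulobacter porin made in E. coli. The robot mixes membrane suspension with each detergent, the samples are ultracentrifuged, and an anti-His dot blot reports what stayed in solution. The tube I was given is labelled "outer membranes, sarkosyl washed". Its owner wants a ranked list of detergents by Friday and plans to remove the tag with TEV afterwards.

Each dot arises from two treatments in succession: the wash that made the stock and the detergent in the well. Sarkosyl can make a foreign porin resist detergents that would otherwise dissolve it. Since every well shares that history, I could get a blank plate from protein that the cells folded perfectly well.

So I need untreated total membranes more than I need extra detergents. I will shorten the panel, keep 1% SB3-14 and 5% Elugent in it, and run every condition on washed and unwashed material from one harvest. After a cold overnight extraction and an hour at 100,000 × g, I will spot matched shares of supernatant, resuspended pellet and sarkosyl wash.

Extraction only from unwashed material would point to the pretreatment, and I would recommend omitting it. I cannot predict that outcome, as the effect is thinly documented. If washed material extracts well, the wash stays.

My ranking also needs a column for TEV digestion, because SB3-14 may give a strong dot yet stop the protease. Any verdict on folding must wait for purified protein.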